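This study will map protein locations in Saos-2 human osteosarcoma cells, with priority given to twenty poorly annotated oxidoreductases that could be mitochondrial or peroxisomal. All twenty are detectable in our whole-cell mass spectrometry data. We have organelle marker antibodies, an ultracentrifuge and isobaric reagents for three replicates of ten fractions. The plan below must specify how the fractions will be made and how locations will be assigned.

Localisation profiles arise because each organelle distributes its proteins across fractions in characteristic proportions, so purity is unnecessary. Pelleting rate follows diameter² × (particle density − medium density). Probably through size, stepped pelleting can distinguish mitochondria from peroxisomes better than the obvious choice, an 8–18% equilibrium iodixanol gradient.

We will lyse gently in detergent-free isotonic sucrose, clear at 200 × g, and collect nine pellets up to 120,000 × g plus the supernatant. Each replicate will fill one multiplex, with profiles normalised to sum to one.

After inspecting early and later principal components, we will divide mean between-set Euclidean marker distances by each within-set mean. Classes scoring near one will be merged before classification and cross-validated F1 scoring. Likely candidates are peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. Endosomes may also follow peroxisomes.

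The evidence is narrow and laboratories differ. In mouse liver, denser gradients after pelleting work well, with peroxisomes banding below mitochondria. Pilot blots for both organelles will therefore confirm our choice.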